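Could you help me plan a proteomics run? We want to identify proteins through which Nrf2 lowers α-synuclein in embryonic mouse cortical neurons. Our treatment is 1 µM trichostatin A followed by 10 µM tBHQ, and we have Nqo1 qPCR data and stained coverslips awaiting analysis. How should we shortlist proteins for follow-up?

Settle the activator before collecting lysates. Your pairing can induce Nqo1 without lowering α-synuclein, possibly because tBHQ adds oxidative stress, so you could profile cells lacking the very effect you want explained. Titrate tBHQ and CDDO-TFEA for 8 hours, match doses by Srxn1 induction in astrocytes, and compare Jun in astrocyte-free neurons. Take an effective dose with no Jun rise and no death at 24–48 hours, probably 250 nM CDDO-TFEA. Verify that it lowers α-synuclein after trichostatin A, then shortlist protein changes that vanish in Nrf2 knockouts.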